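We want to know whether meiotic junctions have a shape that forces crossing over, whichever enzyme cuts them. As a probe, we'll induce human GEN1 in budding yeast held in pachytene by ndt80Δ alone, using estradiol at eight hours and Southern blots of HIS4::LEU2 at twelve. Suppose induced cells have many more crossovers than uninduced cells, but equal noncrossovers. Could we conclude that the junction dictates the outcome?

Best answer: Your argument rests on two totals being equal while another process is still adding to them. An unchanged total can mean that a treatment made nothing. It can also mean that the treatment made some product while using up precursors that would have yielded a similar amount.

Cells lacking Ndt80 keep breaking their DNA, so alongside the mature junctions there are always young intermediates on their way to becoming noncrossovers. GEN1 would probably cut these too, and the noncrossovers lost could mask those it makes. Constitutively active Yen1, its yeast counterpart, gives just the pattern you describe, yet yields both products about equally once breaks cease. Your result would therefore fit an unbiased nuclease, and you could be crediting junctions with a property they don't have.

For a real test, let the junctions assemble normally and then cut off the supply of new ones. Keep Sgs1, since the crossover-designated junctions you care about need it to form efficiently. Use a REC104-FRB anchor-away strain, and halt breakage with 1 µg/mL rapamycin at about seven hours, when 80–85% of cells are fully synapsed. Confirm that junctions and products plateau without induction, which should take about an hour. Only then add 4 µM β-estradiol, and ask whether the crossovers gained from that moment still greatly outnumber the noncrossovers gained.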